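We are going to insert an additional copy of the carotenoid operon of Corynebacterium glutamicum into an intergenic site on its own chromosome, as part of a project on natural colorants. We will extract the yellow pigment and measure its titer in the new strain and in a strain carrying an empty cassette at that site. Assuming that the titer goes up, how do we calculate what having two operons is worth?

Build a third strain whose only operon is the inserted one, and measure the two-copy strain against it.

To see why, write titer as T(n, i), where n counts native copies and i counts inserted ones. Your planned strains give E = T(1, 0) and D = T(1, 1). Going from E to D both raises the total and places an operon in a new context, and one difference cannot resolve two changes. The third strain gives R = T(0, 1). Adding and subtracting it yields

D − E = (R − E) + (D − R).

R − E holds the total at one copy and measures the gain from the relocated construct. D − R holds the insertion constant and measures the gain from retaining the native operon. Crediting everything to dosage assumes that R − E is zero. In antibiotic-producing Streptomyces that term can be anything from nothing to the entire gain, with findings varying between labs, so measure it in your organism.

Delete all the sequence your insert carries from the native locus, confirm pigment loss, and insert the parent's own operon. Verify copies and site by qPCR and junction PCR. Grow several independent clones of each type beside the parent, and report D − R, with its spread, as the benefit of keeping both operons.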